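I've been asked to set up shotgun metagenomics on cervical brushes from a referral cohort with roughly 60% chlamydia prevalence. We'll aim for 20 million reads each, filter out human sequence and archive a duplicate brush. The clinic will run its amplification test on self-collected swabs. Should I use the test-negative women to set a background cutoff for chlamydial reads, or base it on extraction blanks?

Patient material makes the more realistic background, but it assumes that everyone labelled negative is empty of target. In a group where most people carry something, that is fragile. However little the assay needs, collection probably fails sometimes, and those people accumulate among the negatives.

At 95% clinical sensitivity, about 7% of my background set would be infected. Their reads would push the cutoff up, hiding both them and other light infections.

With 16S, chlamydial reads in test-negative women from such cohorts can mostly be diagnostic misses. The support is thin, and for shotgun data I can only suspect the same. I'll use the blanks, then test any negative woman above that cutoff by replicate chlamydial qPCR on her separately extracted duplicate, with blanks and women negative by both methods for comparison. Those who confirm get relabelled as infected.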